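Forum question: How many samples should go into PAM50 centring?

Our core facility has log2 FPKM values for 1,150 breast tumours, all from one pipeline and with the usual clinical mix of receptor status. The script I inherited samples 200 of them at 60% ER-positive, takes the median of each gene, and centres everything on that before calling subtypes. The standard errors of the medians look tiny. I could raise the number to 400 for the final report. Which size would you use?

Best answer: Either is enough to start with, because adding a second pass matters more than doubling the sample. Even at 400, something like 5% of calls will depend on the seed. Tiny standard errors are misleading here, since for many tumours the gap between the winning centroid and the runner-up is tiny too.

Run your script once to label all 1,150 tumours. Go back to the uncentred log2 matrix and build a table with genes as rows and subtypes as columns, each cell holding the mean over every tumour with that label. Drop the Normal-like column if that class is sparse or sometimes empty. The plain row means of this table are your new reference, giving each subtype an equal say regardless of its frequency. Subtract them from the uncentred matrix and pick the top Spearman correlation again.

Measure stability directly by comparing final calls between about ten seeds. Expect only around 1% to differ, and flag those along with any narrow wins. Keep the reference for future samples from that same FPKM pipeline.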